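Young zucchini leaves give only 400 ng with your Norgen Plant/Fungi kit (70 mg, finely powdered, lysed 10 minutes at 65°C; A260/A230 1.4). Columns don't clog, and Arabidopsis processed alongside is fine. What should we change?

Try lysing for 10 minutes at room temperature first, inverting two or three times. Aim for about 25°C, since the CTAB in this kit's lysis buffer can precipitate in the cold. Skipping the heat can give around three times the DNA from young zucchini leaves, and often a better A260/A230. My best bet is that heat dissolves more polysaccharides, which can reduce binding without clogging. Arabidopsis yields about the same either way, and your result with it makes faulty reagents or columns unlikely.

If yield stays low, these are the causes I'd consider, likeliest first:

1. The lysate still contains too much polysaccharide. Use 35 to 40 mg with the same buffer volumes, choose the smallest expanding leaves and remove petioles and midribs, which carry sticky sap. Transfer only clear lysate, leaving any slimy material behind.
2. Lysis is incomplete. Mix the powder into buffer before it thaws and disperse all clumps, rather than heating for longer. Keep the full incubation on ice, which helps precipitate contaminants.
3. DNA is staying on the column. Complete the dry spin, add elution buffer warmed to 65°C, and wait five minutes before spinning. Collect a second elution separately to see how much was left.

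To check temperature and loading in one run, split a batch of powder into 35 and 70 mg portions and lyse each for 10 minutes at 25°C or 65°C, ideally in duplicate. Better yield per milligram at 35 mg points to overloading, while improvement at 25°C points to heat. Measure by Qubit, because 400 ng in 100 µl is only 4 ng/µl, too dilute for a dependable A260/A230. If the ratio stays low above about 20 ng/µl, add another wash.

If none of this helps, switch to a conventional CTAB prep. Lyse 50 to 70 mg for 30 minutes at 65°C in 700 µl of standard 2% CTAB buffer containing 1.4 M NaCl and 2% PVP. Extract with chloroform in a hood, precipitate with 0.7 volumes of isopropanol, wash with 70% ethanol, then dissolve and treat with RNase A.

For routine PCR, your existing 400 ng may be plenty. Test it neat and diluted tenfold, since better amplification after dilution reveals inhibitors.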